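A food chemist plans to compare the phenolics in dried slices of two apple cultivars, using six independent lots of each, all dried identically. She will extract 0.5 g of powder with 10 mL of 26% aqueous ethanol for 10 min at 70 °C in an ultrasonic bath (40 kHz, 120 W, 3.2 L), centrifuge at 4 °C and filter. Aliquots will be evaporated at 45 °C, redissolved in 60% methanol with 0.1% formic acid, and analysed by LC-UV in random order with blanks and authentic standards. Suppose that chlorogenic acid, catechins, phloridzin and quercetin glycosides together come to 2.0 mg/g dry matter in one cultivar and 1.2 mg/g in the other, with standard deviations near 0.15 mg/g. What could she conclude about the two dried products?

Ultrasound creates collapsing bubbles that disrupt particles and speed solvent penetration, while warm aqueous ethanol dissolves the phenolics and helps them diffuse out. LC-UV then separates the compounds and quantifies each against its authentic standard.

Heat and cavitation can also oxidise phenolics or epimerise catechins, so could degradation have produced the difference? The exposure here is mild. The bath supplies at most about 38 W per litre, far less than a probe delivers to a small sample, and ten minutes at 70 °C in a mildly acidic apple extract should cause only small losses of these compounds. Both cultivars also receive the same treatment, so similar fractional losses would leave their ratio intact. For equal starting contents to give these readings, one cultivar would have to lose about 40% of its phenolics beyond any shared loss, which is implausible under these conditions.

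The difference is 0.8 mg/g. With six independent lots per cultivar and standard deviations near 0.15 mg/g, its standard error is about 0.09 mg/g. This gives a t value near 9 and a 95% confidence interval of roughly 0.6–1.0 mg/g, well clear of zero.

She can conclude that, dried in this way, the first cultivar gives a product richer in the measured extractable phenolics, at 2.0 versus 1.2 mg/g dry matter, or about 67% more.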